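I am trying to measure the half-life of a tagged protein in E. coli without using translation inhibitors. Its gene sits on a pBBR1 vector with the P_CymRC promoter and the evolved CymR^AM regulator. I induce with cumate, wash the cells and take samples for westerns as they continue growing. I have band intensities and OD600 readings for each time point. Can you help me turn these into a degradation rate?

A simple decay fit assumes that synthesis stops after washing, and your circuit makes that doubtful. CymR^AM contains S110G and A171V, which raise uninduced expression on pBBR1 and narrow the response toward low cumate concentrations. Continued synthesis would make your protein seem more stable.

Put serine back at position 110 and alanine at 171, keeping P_CymRC and the codon-optimized repressor cassette. This combination should shut off better than either the evolved or the canonical circuit. Because repressor abundance and copy number may affect that ranking, compare all three on your backbone. Include solvent alone and a few micromolar to about 200 µM cumate, then select a moderate dose.

Blot never-induced cultures, and check the off state with an enzyme reporter against an enzyme-free strain. If the remaining leak matters, try single-copy integration and retest.

Then repeat the washout, loading equal biomass. Once shutoff is established, fit signal = baseline + A × exp(−kt). Subtract the exponential growth rate from k to obtain the degradation rate, and divide ln 2 by that for the half-life.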